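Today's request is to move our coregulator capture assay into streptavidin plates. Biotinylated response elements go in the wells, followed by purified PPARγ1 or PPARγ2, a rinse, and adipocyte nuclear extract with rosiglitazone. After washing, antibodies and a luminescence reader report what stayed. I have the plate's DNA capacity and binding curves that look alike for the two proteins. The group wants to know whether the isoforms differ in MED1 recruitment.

My instinct with a plate is to saturate it, but that assumes more receptor always captures more coactivator. These wells are still a DNA pulldown, where recovery can rise and then drop before the DNA is full. The rinse is no guarantee, because receptor can come off during the extract incubation and might then hold coactivators in solution. That explanation is untested, and evidence for the decline itself is narrow, so I need my own recruitment curves. The binding curves won't do, since similar binders can have optima several-fold apart.

First I'll lock down DNA per well, extract, volume, agonist, incubation and washes. My benchmark will be an established partner of both isoforms, such as CBP, which keeps MED1 out of the calibration.

Then comes the essential part. Each isoform goes through the whole assay at seven twofold dilutions, scaled to the wells, plus wells without receptor. In parallel wells I'll read CBP, SRC-1 as a second known coactivator, retained receptor through a shared epitope, and a loading control that binds the DNA independently of PPARγ.

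For each isoform I'll take the smallest dose with nearly maximal CBP signal over the blank, extending the series if the best well is at either end. Unequal doses are fine, provided SRC-1 also recovers well. If signals are dim, I'll try less receptor as well as more.

Next I'll compare the chosen doses side by side on a plate, in three independent runs. I'll report absolute MED1 recovery and (MED1 signal − no-receptor signal) / receptor retained after the last wash.

That ratio isn't an affinity and can shift with dose, so any difference needs checking at neighboring doses and by chromatin immunoprecipitation in cells. If the group wants matched occupancy, I'll match where neither isoform has passed its peak. A new factor, template or extract means titrating again.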